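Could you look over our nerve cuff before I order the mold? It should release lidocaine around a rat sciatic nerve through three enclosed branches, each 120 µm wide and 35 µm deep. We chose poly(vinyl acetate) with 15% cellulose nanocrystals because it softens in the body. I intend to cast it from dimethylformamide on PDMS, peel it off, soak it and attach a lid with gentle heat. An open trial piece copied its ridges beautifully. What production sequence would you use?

I would change both the drawing and the moment you peel. Cast grooves look excellent while open, but expect half to three quarters of their depth to disappear during soaking and sealing. Swelling will not restore it.

1. Redraw the branches about 50 µm wide. Once implanted, a broad, soft roof can adhere to the floor, even in pressed material. This width has limited animal support and depends on depth, lid thickness and wet stiffness, so test it in the curved cuff.
2. Vacuum-dry the casting at 60 °C for one week.
3. With the film still on the PDMS, press it between PTFE sheets for an hour at 90 °C. This is what preserves the grooves during sealing. No pressure is established, so find the lowest that works on spare pieces.
4. Let it cool before peeling, and press the lid on its own slab.
5. Soak both overnight in 20 °C deionized water, align them, and bond for 15 minutes at 50 °C.
6. Section spare cuffs to check the openings. Blow air through every submerged cuff, accepting only those that bubble exclusively at the outlets.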